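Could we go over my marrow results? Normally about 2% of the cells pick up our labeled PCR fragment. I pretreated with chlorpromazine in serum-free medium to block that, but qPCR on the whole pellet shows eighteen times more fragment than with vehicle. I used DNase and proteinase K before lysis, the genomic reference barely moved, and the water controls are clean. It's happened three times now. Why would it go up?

My best bet is that chlorpromazine is damaging membranes and letting fragment into cells that normally exclude it. It is a cationic amphiphile and is much more toxic without serum to bind it. With only 2% of cells normally positive, a small leaky population could dominate the pellet. DNase and proteinase K don't reliably remove that signal, and dead cells still supply genomic reference.

I would check these in order:

1. Test for permeabilization by flow with a viability dye, comparing vehicle with 5, 10, 20 and 30 µM drug, all serum-free. Include dye during exposure in one tube per dose to catch transient leaks. If the labeled fraction rises or the label sits in dye-positive cells, lower the dose and sort intact cells for qPCR. Aim for newly leaky cells well below your 2%, since even at 95% viability leakage could hide complete inhibition.
2. Look for protected external DNA, since drug aggregates or debris could shield it from DNase. Process drug plus fragment without cells, and also add fragment to pretreated cells on ice. If either is high, wash out the drug before adding fragment and change tubes after digestion. Leaky cells can also admit fragment on ice.
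3. Consider real enhancement if the increase survives in sorted, intact cells. Chlorpromazine disturbs lysosomes and could slow degradation, which a pulse and chase would reveal.

Run labeled transferrin alongside to confirm clathrin inhibition. If no dose blocks it while sparing membranes, try dynasore at up to 80 µM without serum. Repeat the leakage check, because which drugs cause damage varies with cell type. For now, the increase doesn't tell you whether normal uptake depends on clathrin.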